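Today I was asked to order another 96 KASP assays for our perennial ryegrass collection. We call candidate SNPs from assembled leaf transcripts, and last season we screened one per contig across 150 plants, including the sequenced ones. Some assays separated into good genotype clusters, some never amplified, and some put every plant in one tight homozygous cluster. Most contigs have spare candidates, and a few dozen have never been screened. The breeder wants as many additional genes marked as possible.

The natural move is to return to contigs that amplified beautifully and abandon the dead ones, but that rewards good chemistry at sites with no variation. One homozygous cluster across this collection suggests read errors or a rare haplotype, either of which could also explain the neighbouring candidates. A dead reaction more likely means a primer met an intron or mismatch. Both problems come from designing on transcripts, so I expect them with KASP as much as with arrays.

My order will therefore start with unscreened and non-amplifying contigs on equal terms, using fresh primer sites for the latter. Single-cluster contigs get only leftover wells. I will leave out suspected paralogues, where over about 90% of plants look heterozygous, and prefer three or more minor-allele reads from different plants.

My baseline is last season's working fraction times the fraction of those that varied. Single-cluster contigs should return about two-thirds of that. This figure is tentative, especially on our platform, and ryegrass is diverse enough that primer failures might recur. I will order a pilot batch and compare both fractions by history, with binomial intervals.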